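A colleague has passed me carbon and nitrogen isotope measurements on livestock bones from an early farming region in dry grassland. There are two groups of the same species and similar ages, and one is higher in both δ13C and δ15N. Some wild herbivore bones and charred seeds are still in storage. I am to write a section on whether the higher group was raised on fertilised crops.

The usual first move is to read the carbon as millet, read the nitrogen as manure, and test whether the groups differ. But testing against zero assumes that switching between wild plants leaves δ15N alone. Wild C4 herbs can run roughly 1–5‰ above their C3 neighbours, with nitrogen-rich forbs at the top. Unmanaged grazing could therefore produce my entire pattern, and its prediction is what I need to test against.

I start with the offset D, meaning C4 minus C3 plant δ15N. I want comparisons within unmanured sites, because climate moves the baseline, with species weighted by likely intake. Failing that, I can borrow 2.3‰, the approximate average for semi-arid northern China, if my grassland is comparable. Pasture dominated by perennial C4 grasses would need its own figure.

Next I obtain each group's C4 fraction, f, from where its δ13C falls between the collagen values for pure C3 and pure C4 diets. Where the plants have unequal nitrogen concentrations, I substitute the nitrogen share, f × N4/(f × N4 + (1 − f) × N3).

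Then comes the step that matters most. I take D × (f2 − f1) away from the observed nitrogen gap. At 2.3‰, an extra 30 percentage points of C4 accounts for about 0.7‰.

To get an interval, I will resample the animals and draw plausible values of D and the diet endmembers. I will also rerun with D from 1‰ to 5‰, at zero and below zero. Published findings conflict, so the offset needs checking locally. The stored wild bones can supply a slope of δ15N on f, which estimates D, and the seeds can show whether crops were enriched.

If the remainder overlaps zero, I will say that wild forage suffices, without ruling out crops. If it is clearly positive, I will list manuring alongside dry pasture, dung-enriched grazing and physiology.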